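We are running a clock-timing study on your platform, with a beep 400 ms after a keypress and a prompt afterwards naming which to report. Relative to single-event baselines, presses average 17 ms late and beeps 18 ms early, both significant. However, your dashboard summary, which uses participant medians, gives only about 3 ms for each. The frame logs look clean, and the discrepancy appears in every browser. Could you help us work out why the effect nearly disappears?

My best bet is that participants report the wrong event on a small share of trials. Because the prompt comes afterwards, they must remember two clock positions, and a swap makes a press report 400 ms late or a beep report 400 ms early. Each mean moves inward by roughly the swap rate times the delay, so swaps on just 4 to 5% of trials would produce your 17 and 18 ms mean shifts while moving medians only about 3 ms. Single-event baselines offer nothing to swap with, so the apparent binding could be largely an artefact.

I'd work through it in this order:

1. Plot trial errors for each condition, centred on each person's baseline. Swaps will give a main peak near zero, with a small bump near +400 ms for presses and -400 ms for beeps. Binding on every trial would move the main peak itself.
2. See where those trials fall. Clustering in a few participants suggests misunderstood instructions, while clustering after a change of prompt suggests lapses. Also check that the displayed prompt matches the logged label, which clean frame logs won't establish.
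3. Fit each person's trials with a mixture of their baseline distributions for the requested event and the other event, sharing one swap rate across both judgments. Compare it by AIC with a no-binding model and causal-inference models, which allow real attraction on only some trials. Treat differences under about 2.5 as ties, and if guesses are evident, give every model a uniform component. Keep reports near the other event, since trimming can both miss swaps and delete real binding.
4. If there are no bumps, recompute both summaries from the same exported trials, with identical exclusions and wrapping around the dial. A remaining gap with a smooth tail could reflect real attraction on only some trials.

For the next run, ask about one event per block and name it beforehand, with practice and a comprehension check. Swaps can still occur, so keep the model comparison. If the later prompt is essential, make the two prompts clearly distinct and include delays of 400 and 600 ms, since swap bumps will track the delay.

Hold off on reporting the means as binding for now, and present them alongside the medians and estimated swap rate, with and without the people best fitted by swaps. That fit doesn't prove they have no binding.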